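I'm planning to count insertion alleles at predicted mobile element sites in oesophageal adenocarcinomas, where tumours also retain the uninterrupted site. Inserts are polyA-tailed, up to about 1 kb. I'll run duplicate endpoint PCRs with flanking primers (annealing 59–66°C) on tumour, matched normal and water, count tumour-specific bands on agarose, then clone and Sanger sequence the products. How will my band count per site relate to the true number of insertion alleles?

Your two alleles share both flanks, so what happens late in the PCR matters. Primers start at roughly 200–500 nM, while product may reach 10–100 nM. With a rough reannealing rate of a million per molar per second, product strands then find partners in about 10–100 seconds, comparable to a cycling step. As amplification plateaus, more strands reanneal with one another instead of being copied.

An insertion strand can pair with a normal strand through those flanks, leaving the insert as a single-stranded loop. The paired flanks are much longer than your primers, so annealing at 59–66°C will not prevent this. The normal product will also usually dominate, because it comes from both tumour and stromal cells and is shorter. If it has a fivefold to tenfold excess, random reannealing would put roughly 80–90% of reannealed insertion strands into hybrids. Even if only part of the product reanneals, that can rival the true insertion band. A loop of hundreds of bases changes mobility enough to resolve on agarose.

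The hybrid needs the insertion allele, so it will be tumour-specific, reproducible in duplicates and absent from water. Cloning it will give normal or insertion sequences, or repair products, with no new insertion junction. PolyA slippage is a smaller concern, as it mostly broadens bands and varies tail length among clones.

Expect your count to overestimate the alleles at many sites: one insertion will often give two tumour-specific bands, occasionally three if the reciprocal hybrids separate, in addition to the normal band. Count alleles by distinct sequenced junctions and insert structures, ignoring small tail-length differences. To identify hybrids, dilute the product about tenfold into fresh mix and run three more cycles, or use an alkaline gel. The hybrid bands should fade or disappear while the true insertion band remains.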